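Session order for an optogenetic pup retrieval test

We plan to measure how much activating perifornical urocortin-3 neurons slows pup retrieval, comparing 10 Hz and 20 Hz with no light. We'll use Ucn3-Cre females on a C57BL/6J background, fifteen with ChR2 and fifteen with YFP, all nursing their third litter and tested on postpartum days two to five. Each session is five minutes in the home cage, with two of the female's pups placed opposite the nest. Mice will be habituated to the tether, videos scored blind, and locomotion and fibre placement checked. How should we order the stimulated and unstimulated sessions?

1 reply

The order depends on what might change in a female between her first session and her last. Practice is the obvious candidate, because a virgin gets much faster at retrieving over a few exposures, and that improvement could swamp a light effect. Yours are on their third litter, though, and should already be retrieving about as quickly as they ever will. With the tether familiar too, there is little learning left to design around.

The pups will also change, growing heavier and calling differently. Between days two and five they still cannot walk home and remain strong retrieval stimuli, so I would expect only a small shift. Provided each condition appears equally often on each day, that shift will not favour any of them.

Carryover deserves more thought. These neurons are stress responsive and contain a neuropeptide, so the effect of a train could outlast the light and contaminate an unstimulated session run minutes later. A day between sessions should be ample for that to fade. A lasting aversion to pups is conceivable, but five minutes of stimulation is set against many hours of ordinary nursing in the same cage. I would not fix the order with no light always first on that account, since doing so would tie condition to day. Any cumulative effect of handling or illumination is shared by the YFP females.

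So I would use an ordinary counterbalanced crossover, with one session daily at the same hour on days two, three and four, leaving day five spare. Randomly assign three females to each of the orders off/10/20, 10/20/off and 20/off/10, and two to each of the three reversed orders. That uses fifteen animals and puts each condition in each position five times. Give the YFP group the identical schedule, keep everyone tethered for the no-light session, and estimate the slowing from the virus-by-condition interaction, with day in the model. I am fairly confident that this is all you need.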